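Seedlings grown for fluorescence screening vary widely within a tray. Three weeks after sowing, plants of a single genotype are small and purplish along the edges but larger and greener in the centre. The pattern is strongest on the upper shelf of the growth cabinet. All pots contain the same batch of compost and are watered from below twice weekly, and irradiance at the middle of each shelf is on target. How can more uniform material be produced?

The edge pots are most likely drying out between waterings. They catch more moving air, the top shelf is often warmer, and repeated drought causes stunting and purpling. To check, weigh edge and centre pots after watering and just before the next.

- If edge pots lose more, water when they need it, probably every two days, using level trays and capillary matting.
- If losses match, measure temperature and light at the edges themselves. Deflect cold draughts and move trays out of bright spots.
- If purpling persists, try half-strength complete feed weekly, in case phosphorus or nitrogen is short.

For the next sowing, add a border of spare plants, rotate pots and shelves twice weekly, and randomise genotypes. Leave purple plants out of the screen, since stress and anthocyanins both alter fluorescence.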